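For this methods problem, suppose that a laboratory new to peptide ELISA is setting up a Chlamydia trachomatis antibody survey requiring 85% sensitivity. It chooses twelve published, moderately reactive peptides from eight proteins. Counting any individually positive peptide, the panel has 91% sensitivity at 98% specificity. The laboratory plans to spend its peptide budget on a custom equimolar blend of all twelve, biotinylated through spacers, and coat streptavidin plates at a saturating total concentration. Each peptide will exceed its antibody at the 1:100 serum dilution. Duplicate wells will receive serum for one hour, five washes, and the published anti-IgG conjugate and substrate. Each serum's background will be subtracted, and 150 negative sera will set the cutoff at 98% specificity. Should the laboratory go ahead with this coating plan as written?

We should start with what the 91% describes: peptides tested individually, with any one positive counting. The blend gives each peptide about a twelfth of the surface and judges one summed signal against one cutoff. We can afford to lose only (91 − 85)/91, or about 7%, of the sera previously detected.

Spacers and biotin capture should give us accessible, roughly equal coating. Background subtraction and 150 negatives let us set specificity, but neither restores lost signal.

Does peptide excess protect us? If each peptide still captures nearly all its antibody, signals add and the blend works. But capture also depends on affinity. Let's assume 10 pmol of sites in 100 µL, equivalent to 100 nM for a single peptide and 100/12, or about 8 nM, in the blend. The fraction of antibody bound is roughly the peptide concentration divided by that concentration plus the dissociation constant.

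With an assumed constant of 1 nM, we go from 100/101 = 99% to 8/9 = 89%, which hardly matters. At 100 nM, we go from 100/200 = 50% to 8/108 = 7%. Both affinities are plausible, so the sum cannot establish that the blend is safe. Wider spacing between identical peptides may also reduce two-armed IgG binding, increasing losses over five washes.

Could addition across peptides compensate? For sera recognizing many of them, probably. But our margin depends on sera recognizing only one or two, and these peptides are only moderately reactive. Those weak signals risk falling below a cutoff that reflects nonspecific binding to all twelve. If that happens, we cannot unmix the blend, and the budget is gone.

So we should not go ahead as written. We should expect the blend to fall short of 85%, with only moderate confidence because affinities and response breadth are unknown and results for small mixtures differ between labs. Let's buy the twelve peptides separately, at smaller scale if necessary, and run them in individual wells with cutoffs set for 98% specificity across the panel. Before surveying, we should confirm sensitivity on known positive sera, including weak ones.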